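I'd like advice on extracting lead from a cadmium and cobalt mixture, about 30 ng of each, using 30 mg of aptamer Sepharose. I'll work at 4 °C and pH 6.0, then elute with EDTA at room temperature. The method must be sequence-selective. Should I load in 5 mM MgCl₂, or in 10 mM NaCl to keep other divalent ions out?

Consider how much surface your trace sample will touch besides the binding pockets. Weak sites in such numbers collect solutes unless something discourages them. Microscopists see this when protein meant for the nucleus sticks to cell remnants, and they add a little detergent to prevent it.

Your sticky surface is the DNA backbone and support. In dilute NaCl, you would recover lead, but with cadmium and cobalt, and would wrongly credit the aptamer.

Choose magnesium, because the medium must prevent divalent metals from binding regardless of sequence. It probably fills the nonspecific sites. Condition and load in it, then wash with a full 5 mL, keeping everything cold. That removes most cadmium and cobalt and gives about 80% lead recovery, against about 10% on a parallel poly-T cartridge.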